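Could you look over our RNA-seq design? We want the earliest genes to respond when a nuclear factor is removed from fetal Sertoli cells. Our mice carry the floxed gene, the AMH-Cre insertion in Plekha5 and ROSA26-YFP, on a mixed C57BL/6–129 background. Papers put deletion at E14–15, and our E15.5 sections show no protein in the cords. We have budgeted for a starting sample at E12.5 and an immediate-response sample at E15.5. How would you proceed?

Establish your own timing before making libraries. This driver can label essentially all Sertoli cells by E12.5, and a target protein can be gone a day later. Your starting sample could already be recombined, and your response sample could be dominated by secondary changes. Published dates, like your E15.5 staining, show only that deletion has happened by then.

1. Collect E11.5, E12.5 and E13.5, plus E14.5 to confirm loss or catch a stable protein. Sex E11.5 embryos by PCR, since cords have not formed. If litters are scarce, stain E12.5 first and go earlier if labeling is complete.
2. Include Cre-positive reporter embryos with wild-type target alleles, to see labeling without knockout effects.
3. Immunostain for YFP, your factor and a Sertoli marker independent of it. AMH and SOX9 can fade in mutants, so use GATA4 or WT1 together with position in the cords. Exclude the PAX8-positive rete testis, where the driver is inactive. Neighboring cells that express your factor provide a staining control.
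4. For each embryo, divide YFP-positive Sertoli cells by all Sertoli cells. Then divide YFP-positive cells lacking the protein by all YFP-positive cells. Report each transition as an interval between stages, or as "by E11.5" if it is already complete there.
5. Confirm target excision by PCR on sorted fetal YFP-positive cells. Existing protein outlasts excision, so its presence at E12.5 does not mean failure. Do not leave this until birth, because deleted cells may die.
6. Sequence at the first stage of protein loss and about a day later, with stage-matched controls. Call a sample pre-deletion only if you have shown that it is.

The early timing rests on limited imaging of one target in one colony, and other labs' results are mixed. E11.5 is not a proven negative either, so let your own sections set the sequencing dates.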